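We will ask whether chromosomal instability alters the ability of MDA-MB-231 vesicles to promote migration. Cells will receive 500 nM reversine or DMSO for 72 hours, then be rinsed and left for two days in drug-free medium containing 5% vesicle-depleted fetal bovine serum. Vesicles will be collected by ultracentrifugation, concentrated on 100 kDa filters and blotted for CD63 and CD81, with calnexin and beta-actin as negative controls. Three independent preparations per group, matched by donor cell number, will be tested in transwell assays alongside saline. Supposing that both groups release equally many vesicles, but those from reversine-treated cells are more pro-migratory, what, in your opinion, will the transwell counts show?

I first want to work out what each well receives. If the preparations are matched by donor cell number and both groups release equally many vesicles, the wells get about the same vesicle dose. Greater activity per vesicle should then translate into more cells crossing the membrane.

I do wonder about protein travelling with the vesicles. Ultracentrifugation brings down some aggregates and serum components, a 100 kDa filter retains the larger ones, and CD63 and CD81 blots would not reveal them. However, both groups are collected in the same 5% depleted serum and processed alike, so this background should be largely shared. It could lift both above saline, but to erase the difference it would have to drive migration close to its ceiling, or favour the DMSO preparation enough to cancel the vesicle effect. I see no reason to expect either. Reversine-treated cells might secrete different proteins, but most small soluble factors stay in the supernatant or pass through the filter. That leaves a modest caveat about assigning every part of the effect to vesicle cargo, without changing the expected order.

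Could reversine itself reach the recipient cells and slow them? It would have to persist at an active concentration from a starting level of only 500 nM, through rinsing, a change to drug-free medium, pelleting and filtration. Some may leak from the donor cells or partition into membranes, but the amount reaching the assay should be far below the treatment dose.

So I expect the highest transwell counts with vesicles from reversine-treated cells, lower counts with vesicles from DMSO-treated cells, and most likely the lowest with saline. The size of the gap cannot be predicted from these details, but under your supposition it would reflect greater pro-migratory activity at an equal vesicle dose.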